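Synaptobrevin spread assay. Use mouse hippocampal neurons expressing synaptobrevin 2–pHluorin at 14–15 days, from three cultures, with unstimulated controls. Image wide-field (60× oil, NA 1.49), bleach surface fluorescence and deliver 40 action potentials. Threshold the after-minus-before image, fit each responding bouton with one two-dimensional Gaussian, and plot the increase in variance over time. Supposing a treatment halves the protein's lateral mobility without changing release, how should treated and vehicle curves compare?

I'm measuring the spatial distribution of newly exposed, unbleached pHluorin, blurred by the microscope. Its variance is approximately the sum of the optical blur, the spread of the release sites and the displacement since fusion. Only the last should respond to mobility, and for free diffusion it grows as 2Dt along each unconstrained axis.

What if one spot contains several release sites? Two equal sites 0.4 µm apart would add 0.04 µm² of variance along the line joining them, which is appreciable in an absolute width. But their spacing is fixed, so it drops out when I plot the increase. If the protein didn't move at all, I would see a wider spot with an essentially flat curve after the train. To mimic spreading, the sites would have to change their relative brightness substantially over time, and to distort the comparison they would have to do so differently under treatment. With release unchanged, I expect little of that. Obvious doublets fit poorly and can be excluded.

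I also wonder about retrieval and reacidification, which remove molecules from view and could reshape the spot. These act over roughly ten seconds or more, whereas a rough diffusion coefficient of 0.1 µm²/s adds 0.2 µm² of variance in one second. Early broadening should therefore mainly report movement. Continuing release during the train adds fresh protein at the centre and softens the rise, but it does so on the same schedule in both groups.

I expect the treated curve to rise more slowly, with about half the vehicle's initial slope, provided the frames resolve that early phase. If a fixed boundary limits spread, it will approach the same plateau in about twice the time. If recapture after a set time limits spread, it will level off lower. The early slope is the comparison I would use to read the halved mobility.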